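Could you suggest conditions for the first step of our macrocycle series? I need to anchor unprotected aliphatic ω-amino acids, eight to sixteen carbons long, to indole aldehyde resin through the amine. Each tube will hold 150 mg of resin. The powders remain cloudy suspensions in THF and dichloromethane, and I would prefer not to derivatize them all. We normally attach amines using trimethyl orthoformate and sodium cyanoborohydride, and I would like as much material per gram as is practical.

Switch to acetic acid/methanol and replace the orthoformate with 3 Å molecular sieves. Despite the acid, expect roughly triple the loading with sieves. Evidence is limited, so check each chain length by Fmoc release.

Dissolve 20 equivalents of amino acid in 7.5 mL of glacial acetic acid. Add it to the resin and 5 g of sieves in 5 mL of anhydrous methanol, and shake for 18 hours at 37 °C. Decant the resin suspension from the sieves, then reduce it with 30 equivalents of NaBH3CN in 2.5 mL of anhydrous methanol for 18 hours at room temperature. Vent hydrogen and HCN in a hood, and segregate the cyanide waste.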